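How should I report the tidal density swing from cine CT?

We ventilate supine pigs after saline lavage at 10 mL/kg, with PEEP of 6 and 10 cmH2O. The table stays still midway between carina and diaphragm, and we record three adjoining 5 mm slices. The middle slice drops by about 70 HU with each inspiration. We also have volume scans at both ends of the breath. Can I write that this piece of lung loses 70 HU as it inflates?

Best answer: The tissue probably loses somewhat more than that. Lung slides caudally during inspiration, so your inspiratory frame shows tissue that started nearer the head. You might expect it to be better aerated, given the basal collapse after lavage, but only the nearest few millimetres count. At this level, pig lung gets denser towards the hila by roughly 3 HU/mm. Denser tissue arrives and hides part of the fall.

You already have the data to estimate how much.

1. Use the three slices recorded together during ventilation. Breath holds allow extra recruitment and may change the gradient.
2. Mask large vessels and bronchi by the same rule throughout, since even small inclusions shift the mean.
3. Regress inspiratory mean density on slice position. The slope is g, positive if density rises cranially.
4. Deformably register the expiratory volume to the inspiratory one, inspect the alignment, and take the slice's mean caudal displacement, d. Do this at both PEEPs and for separate ventral-to-dorsal bands, because the middle third tends to move most after lavage.
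5. With changes taken as inspiration minus expiration, calculate tissue change = observed change − g × d. If g were 3 HU/mm and d were 3 mm, your −70 HU would become −79 HU.
6. In the volume scans, check that tracked-tissue change minus fixed-plane change is close to −g × d.

Expect roughly 5–15 HU to be hidden. The correction has not been directly validated and results from other labs are mixed, so let your own slope decide the direction. Don't substitute the difference between your slice and the whole lung, which also reflects regional and breath-hold effects.

For any animal missing the extra scans, report the fall as a fixed-plane measurement that is probably conservative.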